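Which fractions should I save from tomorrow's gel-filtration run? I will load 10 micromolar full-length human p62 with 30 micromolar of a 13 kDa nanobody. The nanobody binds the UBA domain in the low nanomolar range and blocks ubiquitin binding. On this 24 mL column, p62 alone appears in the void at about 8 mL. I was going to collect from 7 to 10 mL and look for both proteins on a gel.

A size-exclusion peak reflects the size of the whole particle, and p62 reaches the void because many subunits join through their PB1 domains. A UBA nanobody can disrupt that assembly without any change to the PB1 sequence. Losing the polymer far outweighs gaining 13 kDa per subunit, so your complex could emerge well after 10 mL.

Save everything from the void through the free-nanobody peak. First run wild type, nanobody and assembly-defective p62 K7A/D69A separately. Prioritize fractions at the mutant's position and slightly earlier, and do not calculate that position from globular standards, because p62 is partly disordered.

Your threefold excess is a sensible top condition. Add lower ratios at fixed p62 to see whether the shift follows the dose. On gels, look for full-length p62 reappearing late with nanobody, which separates disassembly from precipitation or cleavage. Confirm the loss of large particles by negative-stain electron microscopy, and avoid calling the product monomeric from elution alone.

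Only one nanobody underlies this expectation, so keep the void fractions in case yours behaves differently.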